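Anyone counting bacteria on seedling roots might assume that whatever rinses off never belonged there. Yet clumping Bacillus strains form thick biofilms that break away easily, and the best colonisers can give ordinary counts. Whenever recovery depends on a trait that varies between samples, ranking what remains can misrank the whole.

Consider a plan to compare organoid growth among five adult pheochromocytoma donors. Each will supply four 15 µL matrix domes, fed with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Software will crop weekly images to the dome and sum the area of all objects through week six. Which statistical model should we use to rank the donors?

Before any model sees the data, cropping selects objects by position, much as rinsing selects bacteria by attachment. A donor whose growth lies mostly beyond the crop will rank too low. These organoids can indeed emerge outside the dome from about two weeks, although how much a crop would miss is unknown and may vary among donors.

The root analogy misses a second error. Cells inside form a web that contracts into a dense cluster by about week four, and the software could report this as organoid growth. Dome area is therefore not even a safe lower bound.

Replace the crop with wall-to-wall scans, starting at plating. Classify outside organoids, inside organoid-like structures and dense clusters separately, using one size threshold. Check removed medium for losses at each feed. Then model whole-well organoids per viable cell plated, excluding clusters and treating weekly counts as repeated measurements of each well.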